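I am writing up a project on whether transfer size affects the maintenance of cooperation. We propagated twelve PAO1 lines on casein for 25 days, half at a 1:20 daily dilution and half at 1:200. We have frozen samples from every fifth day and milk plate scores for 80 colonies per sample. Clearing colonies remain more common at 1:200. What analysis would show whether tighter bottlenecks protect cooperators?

Reclassify your colonies before comparing treatments. Milk plates chiefly detect LasB, but casein growth also requires the shared aminopeptidase PaAP. Mutants in rpoS exploit others for PaAP while producing normal halos, and they can become about a quarter of a line. Your treatments might simply favor different kinds of cheater.

1. Recover fresh colonies from each frozen sample. Test all of them at 37°C with wild-type, lasR and rpoS controls.
2. Make the crucial plate from ammonium-free M9 agar, 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG). Read it at 24 hours, recording borderline growth as negative.
3. In parallel, read quarter-strength LB with 4% skim milk at 18 hours, and M9 with 0.1% adenosine as sole carbon source at 48 hours.
4. Assign milk-positive, NAG-negative isolates to the rpoS class regardless of adenosine. Those negative on milk and adenosine are lasR-type, or doubly deficient if NAG also fails. Add these three classes to get total cheaters. Three positives indicate a cooperator, and failure on adenosine alone indicates an intermediate, tallied separately. Repeat other combinations.
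5. Inoculate doubtful isolates and some cooperators from both treatments into liquid NAG at OD600 0.05. By 18 hours, wild type should exceed 1 and nulls should remain under 0.1. This can expose partial mutants that pass on agar.
6. Sequence rpoS, lasR and psdR in members of every class.
7. Grow these on casein for 24 hours, alone and as marked 1:99 minorities with a cooperator. Match psdR backgrounds, since psdR mutations improve peptide uptake without cheating. Calculate m = ln(final CFU/initial CFU)/time. Cheaters have low m alone but exceed their partner's m in mixture.
8. Compare corrected endpoint cooperator frequencies by a permutation test, with lines as replicates, and plot each class over time.

Keep the validation steps even if time is short. Why NAG growth tracks RpoS is unknown, and the supporting evidence is narrow.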